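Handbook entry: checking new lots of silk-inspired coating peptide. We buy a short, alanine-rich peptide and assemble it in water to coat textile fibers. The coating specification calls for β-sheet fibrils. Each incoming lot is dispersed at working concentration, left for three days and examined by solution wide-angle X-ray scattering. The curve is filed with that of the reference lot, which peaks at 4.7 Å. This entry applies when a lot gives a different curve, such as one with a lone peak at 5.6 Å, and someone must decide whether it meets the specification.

The usual check fails any lot without a 4.7–4.8 Å peak. That can discard good material, because β-sheet fibrils in another packing may not produce this reflection.

1. Confirm the spacing with d = 2π/q and log "packing differs, β-sheets not excluded." A peak around 5.5–6 Å may be the distance between stacked sheets, since small side chains allow stacking well below 8–12 Å.
2. Remove any trifluoroacetate, which interferes with amide I measurements, and prepare scattering and infrared samples in D₂O with identical concentration, acidity, counterion and age. Assemblies can rearrange over days, so unmatched samples may disagree.
3. Look for a strong, narrow infrared band near 1620 cm⁻¹. This is the key test, because it reports β-structure without relying on a lattice reflection. An accompanying band near 1650 cm⁻¹ does not cancel it.
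4. Confirm fibrils by cryo-electron microscopy and small-angle scattering, because the specification also requires that shape.
5. If both are present, record "differently packed β-sheet fibrils." If the band is absent, consider other conformations, since the new peak alone proves no β-structure.
6. Mark the stacking assignment as provisional. Precedents are few, and verification needs diffraction from aligned samples.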